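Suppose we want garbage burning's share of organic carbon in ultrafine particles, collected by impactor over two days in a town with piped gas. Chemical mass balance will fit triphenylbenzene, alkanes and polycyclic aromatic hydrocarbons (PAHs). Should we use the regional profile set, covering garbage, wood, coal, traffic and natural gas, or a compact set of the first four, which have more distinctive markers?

The compact set fixes one contribution without measuring it. When such a value is wrong, the adjustable quantities move to compensate. Virologists meet this when counting founding genomes with two fluorescent colours: assume equal colour shares when they are unequal, and the scarcity of two-colour cells is misread as fewer founders.

Here the imposed share is zero for gas. Garbage may inherit its PAHs and be blamed for too much carbon.

Choose the regional set, although gas has no unique tracer. In ordinary fine-particle samples, triphenylbenzene does not hold garbage steady. Dropping gas worth 1–2% of organic carbon can raise garbage by roughly half and reduce unapportioned carbon while hardly affecting fit statistics, probably because other sources need much more carbon to supply the same PAHs. The size in ultrafine particles is unknown, so rerun once without gas, with everything else unchanged, and report how far each source moves.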